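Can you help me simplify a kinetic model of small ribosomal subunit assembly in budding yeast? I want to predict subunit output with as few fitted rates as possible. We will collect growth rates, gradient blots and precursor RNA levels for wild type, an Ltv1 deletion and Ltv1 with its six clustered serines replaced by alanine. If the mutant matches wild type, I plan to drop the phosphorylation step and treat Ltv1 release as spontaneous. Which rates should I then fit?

A match would not justify dropping that step. Ltv1 with six alanines is released normally, yet S336A/S339A/S342A is retained on pre-40S particles and impairs processing and growth. Your planned data would hide that defect from the model.

Build this triple and two other partial mutants alongside the full one, and collect the same measurements for all of them and both controls. Keep the phosphorylation-dependent release step for wild type, and fit a separate effective release rate for each mutant, without forcing it to fall as more serines are replaced.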